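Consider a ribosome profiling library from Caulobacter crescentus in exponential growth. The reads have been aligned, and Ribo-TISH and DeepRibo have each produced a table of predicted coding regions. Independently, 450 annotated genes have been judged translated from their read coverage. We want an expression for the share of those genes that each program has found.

Ribosomes leave footprints throughout a gene, so internal start codons can look plausible, and Ribo-TISH often reports short nested ORFs in bacteria. Every in-frame start leads to the same stop. Stop agreement therefore cannot establish how much was recovered.

Let G be gene length, P prediction length, and O their same-strand overlap. Excluding fragments requires O/G ≥ t, and excluding overlong calls requires O/P ≥ t. Hence:

S(t) = (genes having a prediction with O/max(G, P) ≥ t)/450.

Report S(0.7), a conventional choice, alongside S(0.01) and S(0.9). Short fragments pass only the loosest test, so a steep fall suggests truncation.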